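Mortality curves are fitted to divide a treatment's benefit into lower starting risk and slower ageing. The division can be highly significant in one cohort and change in another, probably because the parameters compensate for each other as husbandry shifts deaths. In general, internal precision says nothing about conditions that the analysis never changed.

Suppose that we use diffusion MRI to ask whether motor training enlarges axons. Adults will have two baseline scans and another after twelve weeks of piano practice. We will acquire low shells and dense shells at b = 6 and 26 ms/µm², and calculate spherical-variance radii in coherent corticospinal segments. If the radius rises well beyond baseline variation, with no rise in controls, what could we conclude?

Again, a biological label rests on precision measured within one setup.

| Lifespan | Training |
|---|---|
| One cohort | One estimator |
| Narrow fitted interval | Close baseline scans |
| "Ageing slowed" | "Axons grew" |
| Try another cohort | Try another estimator |

The last row differs because new trainees would inherit the same model. We could conclude that the MR radius rose, but might wrongly credit axons with a change in other cells.

Spherical variance cancels somas, yet realistic glial processes raise its radius in simulations, and usually raise the spherical-mean radius more. The two radii must match if one axonal compartment supplies the signal, and can diverge even when both are repeatable. A widening gap would fit a glial change without proving it, while agreement would not prove axonal specificity.

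Calculate both at every visit, averaging to a signal-to-noise ratio of about 100. Test paired differences per segment, simulate the noise, sweep the diffusivities, and check whether the gap follows fibre dispersion. If disagreement persists, report both changes as changes in effective MR radius.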